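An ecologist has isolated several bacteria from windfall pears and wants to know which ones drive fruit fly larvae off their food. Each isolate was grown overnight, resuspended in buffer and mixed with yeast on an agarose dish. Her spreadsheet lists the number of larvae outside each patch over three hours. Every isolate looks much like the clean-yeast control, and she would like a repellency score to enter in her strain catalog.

Retest each mixture after resting it on LB agar for 30 minutes, and only then assign scores. The reason follows from what produces a count.

Let F(t) be the fraction of larvae off contaminated food at time t, and B(t) the fraction off clean yeast on the same substrate. The excess departure is R(t) = F(t) − B(t).

For R to rise, the bacteria must supply a cue and the larvae must respond. A value near zero therefore cannot distinguish a missing cue from indifference.

Cue supply can depend on the plate. Stationary-phase Erwinia carotovora Ecc15 repels larvae on nutrient agar but not on agarose, apparently because it must resume metabolism and yeast paste is insufficient. Her design would thus score a known repellent near zero, however often she repeated it.

It follows that she should measure R on both substrates, at matched bacterial density, with Ecc15 as a positive control. She should count through 2.5 hours and also later. The pear isolates need not behave like Ecc15, and some bacteria cause no rapid escape even on LB, so each score should state its substrate and duration.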